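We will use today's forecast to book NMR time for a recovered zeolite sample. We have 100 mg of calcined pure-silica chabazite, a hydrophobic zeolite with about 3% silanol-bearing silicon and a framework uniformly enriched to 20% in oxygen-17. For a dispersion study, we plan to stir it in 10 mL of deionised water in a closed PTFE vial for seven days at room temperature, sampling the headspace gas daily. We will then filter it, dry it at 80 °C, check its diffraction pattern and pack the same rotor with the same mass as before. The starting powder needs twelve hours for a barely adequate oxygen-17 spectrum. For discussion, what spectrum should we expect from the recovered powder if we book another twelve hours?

Twelve hours will be enough only if nearly all the oxygen-17 stays in the powder. Dissolution is a small threat: even at amorphous silica's solubility, around 0.1 mg per mL, you would lose about 1 mg. That makes matching the rotor mass dependent mainly on careful recovery. Drying at 80 °C should not damage the framework, and headspace sampling removes negligible material.

The water itself is a much larger sink. Your 100 mg of silica contains 3.3 millimoles of oxygen, while 10 mL of water contains 555 millimoles at only 0.038% oxygen-17. Complete exchange would leave both at about 0.16%, cutting your signal more than a hundredfold. Equilibrium therefore offers no protection, and everything depends on the rate.

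Hydrophobicity should slow exchange, but your silanols provide places for water to adsorb. If only their own oxygens exchanged, you would lose about 1.5% of the label, which would hardly matter. However, neighbouring silicon-oxygen-silicon bridges can open by hydrolysis and close again with a different oxygen, and zeolite frameworks can exchange this way at room temperature. With one silicon in 33 bearing a silanol and 36 silicons per hexagonal cell, there is about one such site per cell, so much of the framework may lie near a starting point. Seven days allows many cycles. Because each cycle restores the same structure, diffraction could look perfect despite heavy isotope loss.

You also have no margin. Signal-to-noise grows with the square root of time, so losing 30% of the label doubles the acquisition to about a day, and losing half requires two days.

My forecast is a markedly weaker spectrum at much the same shifts, possibly lost in the noise, from a powder that is still crystalline. I think an inadequate result is more likely than not, although the exchange rate is uncertain. Hold off on that booking until you have soaked a few milligrams identically and measured their remaining enrichment by secondary ion mass spectrometry.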